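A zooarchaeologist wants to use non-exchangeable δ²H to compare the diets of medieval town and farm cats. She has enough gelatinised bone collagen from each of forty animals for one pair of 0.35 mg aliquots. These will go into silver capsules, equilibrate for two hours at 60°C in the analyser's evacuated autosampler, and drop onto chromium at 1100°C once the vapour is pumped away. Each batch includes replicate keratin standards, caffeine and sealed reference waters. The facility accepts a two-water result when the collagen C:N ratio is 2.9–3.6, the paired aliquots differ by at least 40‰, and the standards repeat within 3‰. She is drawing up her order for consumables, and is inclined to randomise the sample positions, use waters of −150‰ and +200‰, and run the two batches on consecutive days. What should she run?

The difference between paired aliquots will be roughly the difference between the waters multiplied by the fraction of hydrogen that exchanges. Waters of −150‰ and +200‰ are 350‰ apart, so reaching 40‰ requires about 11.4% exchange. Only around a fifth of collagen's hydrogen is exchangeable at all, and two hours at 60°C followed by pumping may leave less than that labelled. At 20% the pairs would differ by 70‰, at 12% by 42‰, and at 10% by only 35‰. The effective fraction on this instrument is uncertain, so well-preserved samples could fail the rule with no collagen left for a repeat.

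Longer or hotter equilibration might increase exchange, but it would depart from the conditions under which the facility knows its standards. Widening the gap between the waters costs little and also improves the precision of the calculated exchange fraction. The gap should suit the lowest fraction she might meet, so how low does it run with this particular technique? Protein chemistry cannot supply that number, which has to be measured and so far rests on limited experimental evidence. Online equilibration at 60°C for two hours tends to label about 6% of collagen hydrogen, with a range of roughly 5–10%. Her waters would then separate the pairs by only about 21‰, and a sample at 5% would need an 800‰ gap just to touch the threshold.

She should keep the −150‰ water and order one of known composition near +850‰, giving about 60‰ between aliquots and about 50‰ at the low end. The sealed reference waters should bracket the enriched collagen values. Results from other laboratories are mixed, so she should first run a few pairs of expendable collagen to confirm the separation on this instrument. The cats can then run in randomised positions on consecutive days, with each animal's exchange fraction calculated from its own pair.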